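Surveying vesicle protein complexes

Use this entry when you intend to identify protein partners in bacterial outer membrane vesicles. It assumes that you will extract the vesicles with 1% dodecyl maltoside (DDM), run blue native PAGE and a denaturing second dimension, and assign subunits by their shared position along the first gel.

Direct loading smears Porphyromonas gingivalis vesicle extracts and can hide abundant complexes. Washing is known to improve resolution substantially in ATCC 33277 mutants. Adjust the dilution, speed and dye from these initial values as needed.

1. **Add nine volumes of cold native sample buffer with 0.5% DDM.** The detergent keeps membrane proteins soluble during the wash.
2. **Reconcentrate to the initial volume on a 100 kDa ultrafilter, cold, at about 3,000 × g.** This retains large complexes while exchanging the solution. One round suffices, as a second has no demonstrated advantage.
3. **Assay the recovered protein and check the filtrate for your target.** Unnoticed losses would distort the survey.
4. **Add 0.5 µl of 5% Coomassie G-250 per 20 µl immediately before loading.** The dye supplies charge for migration.
5. **For other species, include equal protein from untreated extract and unfiltered extract diluted to 0.5% DDM.** The benefit needs confirming there. Omit filtration when either control is sharp, and retain it when only the washed sample resolves with its target intact.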